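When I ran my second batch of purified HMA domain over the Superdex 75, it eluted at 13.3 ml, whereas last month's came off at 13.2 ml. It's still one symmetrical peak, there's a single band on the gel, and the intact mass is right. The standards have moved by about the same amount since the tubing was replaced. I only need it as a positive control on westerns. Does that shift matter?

No, that shift doesn't matter. The standards moved by about the same amount, so the extra 0.1 ml is explained by the volume of the new tubing. With a symmetrical peak, a single band and the correct intact mass, the batch is fine to use as your western control.

Freeze it in small aliquots and start with about 10 to 50 ng per lane, ideally with an empty lane beside it, since purified protein can swamp neighbouring samples. Use the new standard positions for future runs on that column.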